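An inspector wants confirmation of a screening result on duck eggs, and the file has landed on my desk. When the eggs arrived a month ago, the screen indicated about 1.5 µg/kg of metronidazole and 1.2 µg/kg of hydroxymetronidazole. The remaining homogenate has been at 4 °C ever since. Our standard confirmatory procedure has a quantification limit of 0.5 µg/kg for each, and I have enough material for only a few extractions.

I cannot assume that the screening concentrations are still there. In chicken eggs, only about two fifths of the drug and a quarter of its metabolite can be expected to outlast a month of refrigeration. Borrowing those fractions gives me 1.5 × 0.40 = 0.6 µg/kg and 1.2 × 0.25 = 0.3 µg/kg. Our standard procedure could use up the sample without confirming anything, even while freshly spiked controls passed.

First I will freeze single-use portions at −20 °C, as we should have done on arrival, although that restores nothing. Then I will use solid-phase extraction with concentration, establishing with blank duck egg that I can validate a matrix-matched range of about 0.1 to 2 µg/kg before touching the sample.

The chicken figures are tentative, and duck egg needs its own check. That means comparing replicates before and after storage, preferably using eggs from treated ducks. I will report what I measure without scaling it up, state the month at 4 °C, and explain that a negative now would not show that the eggs arrived free of residues.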